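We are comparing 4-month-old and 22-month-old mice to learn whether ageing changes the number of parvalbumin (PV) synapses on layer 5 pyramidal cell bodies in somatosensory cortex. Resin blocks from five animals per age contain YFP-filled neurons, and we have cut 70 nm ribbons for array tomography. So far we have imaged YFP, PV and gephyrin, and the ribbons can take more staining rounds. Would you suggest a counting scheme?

Between about one in five and one in three inhibitory synapses on pyramidal somata show no detectable gephyrin, PV synapses included. Gephyrin-positive boutons are also nearly twice as large by volume. Making gephyrin compulsory would select large synapses and could turn an age-related protein change into apparent synapse loss.

Restain for GAD, VGAT, synapsin and GABA-A receptor α1. Leaving the gephyrin images closed, list the PV-positive, VGAT-positive boutons touching each soma, and see how the list changes with the size cutoff. Accept a bouton when GAD, VGAT and synapsin coincide on at least two consecutive sections and α1 adjoins it, on the somatic side, on at least one.

Only then look for gephyrin in every section through the contact. Tabulate appositions, accepted synapses and the gephyrin-positive share by cell and mouse, and compare ages on accepted synapses.

These proportions have thin support and are not seen consistently across labs. Measure them at both ages, using neighbouring dendritic gephyrin as a staining control and electron microscopy on some negative contacts.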